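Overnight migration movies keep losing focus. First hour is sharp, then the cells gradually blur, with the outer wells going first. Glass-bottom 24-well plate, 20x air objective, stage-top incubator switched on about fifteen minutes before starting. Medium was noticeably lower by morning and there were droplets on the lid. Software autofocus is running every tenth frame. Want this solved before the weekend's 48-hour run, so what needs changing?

Evaporation is the main thing to fix, given the lower medium and outer wells failing first, and the short warm-up probably adds thermal drift. Fill the incubator reservoir, humidify the incoming gas and keep its flow at the recommended minimum. Use the inner eight wells with about 1 mL of medium each, and fill the outer wells and gaps with sterile water.

The droplets mean the lid is too cool, and they can confuse transmitted-light autofocus. Set the top heater 2 to 3 degrees above the sample temperature. Preheat the system for at least two hours, then let the plate settle on the stage for 45 to 60 minutes before saving positions.

Use hardware focus lock if you have it. Otherwise, autofocus at every position and time point, using brightfield to limit light damage. Search about 20 µm either side, starting from the last good focus so that drift cannot outrun the range.

Do one overnight trial before the weekend, weighing the plate before and after. If blurred cells sharpen on manual refocusing, you still have drift. If they don't, look for condensation or unhealthy cells. Should the sample wells still lose more than a few percent, overlay them with culture-grade mineral oil, or use a low-evaporation, gas-permeable seal if you're adding hydrophobic drugs. Plan to refill the reservoir at 24 hours.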